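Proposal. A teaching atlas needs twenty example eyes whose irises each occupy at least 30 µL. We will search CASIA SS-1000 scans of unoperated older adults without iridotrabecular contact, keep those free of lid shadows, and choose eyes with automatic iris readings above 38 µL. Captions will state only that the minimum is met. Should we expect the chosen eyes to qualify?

Review. Selection rests on software outlines of a structure with dim edges, and such outlines often leave part of it uncounted. For the iris, the root and pupil margin are routinely omitted, probably because of pigment and poor separation from the lens. Readings end up about 3-3.5 µL low, and that will very likely happen here.

To spoil your claim, though, an error would have to make a small iris look large. This one does the reverse. An iris reading 38 µL is probably nearer 41, and restoring the missing tissue would only carry it further above 30. Passing over some eligible eyes costs nothing once you have twenty.

Yes, expect them to qualify. Select on the automatic readings as proposed, with no retracing or offset, and keep the captions as planned.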